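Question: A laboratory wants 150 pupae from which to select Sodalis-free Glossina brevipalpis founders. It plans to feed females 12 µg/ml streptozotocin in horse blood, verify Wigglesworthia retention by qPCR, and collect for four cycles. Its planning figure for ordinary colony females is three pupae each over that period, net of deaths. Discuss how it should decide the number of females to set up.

Model answer: Routine mortality needs no further allowance, because the planning figure includes it.

The tempting calculation, however, transfers a yield from undrugged animals to drugged ones on the grounds that a vital symbiont will survive. Fertility needs working host organs too, and a chemical can disable those without touching the symbiont.

Dividing 150 by three gives 50 females. If the drug stops their ovaries after one cycle, they will supply no more than 50 pupae, however good the qPCR looks.

There is reason to suspect this. In G. morsitans morsitans, 2.5–20 µg/ml produces atrophied ovaries and just that limit of one larva, with normal Wigglesworthia, probably through direct toxicity. Feeding 0.5 µg/ml throughout spares fecundity and still delivers cleared offspring. Since neither result is established for G. brevipalpis, the laboratory should first pilot a narrow range around 0.5 µg/ml, given in every meal from emergence. It should count larvae beside untreated controls through at least cycle two, screen each cohort by qPCR and culture, and choose the lowest dose giving clearance with continued breeding. The number of females is then 150 divided by the measured yield per starting female at that dose.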